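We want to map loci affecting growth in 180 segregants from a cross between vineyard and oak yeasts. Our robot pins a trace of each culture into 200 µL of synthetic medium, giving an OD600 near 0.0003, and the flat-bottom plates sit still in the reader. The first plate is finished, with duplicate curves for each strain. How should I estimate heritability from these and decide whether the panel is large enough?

Fix the inoculum before estimating anything. Cells pinned that thinly form scattered colonies on the well floor. Because the reader sees only part of that floor, colony placement inflates variance between duplicates and lowers apparent heritability, even with nearly equal founder numbers.

Test both parents at several densities around OD600 0.01, measured by cuvette, in four 200 µL wells apiece. Adopt the lowest whose curves coincide and whose wells hold an unbroken lawn the next day. Regrow the segregants that way, then use the new variances for heritability and power.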